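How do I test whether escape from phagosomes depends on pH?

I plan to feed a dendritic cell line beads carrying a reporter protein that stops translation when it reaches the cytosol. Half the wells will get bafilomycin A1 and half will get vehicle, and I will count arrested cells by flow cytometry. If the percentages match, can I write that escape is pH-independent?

Bafilomycin can reduce phagosome acidification without ending it. In mouse MutuDC cells at 0.5 µM, the acid-sensitive dye pHrodo still brightens slightly and saporin still escapes, while ammonium chloride abolishes measured escape. Matching percentages could therefore come from two groups that both acidify. Results differ between labs, so find out what your cells do.

1. Run ammonium chloride beside vehicle and 0.5 µM bafilomycin. Start with the lowest concentration that flattens the pHrodo signal, and confirm that cargo release and your reporter still work at that dose.

2. Follow acidification in all three groups, matching the escape assay's doses and timing. One workable probe is 3 µm beads labelled with 0.2 mM pHrodo and coated with 1 mg/mL ovalbumin. Analyse cells holding one bead.

3. Clamp standards with ionophores at neutral pH and about pH 6.5, and improve the measurement if you cannot tell them apart. If bafilomycin-treated cells exceed the neutral standard by more than replicate scatter, acidification persists. If they match it throughout, bafilomycin suffices at that resolution. Your conclusion rests mostly on this comparison.

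4. Titrate bead cargo from 1 to 0 mg/mL, keeping total protein at 1 mg/mL with BSA. Halving the cargo may cost only a few percentage points of responding single-bead cells, so partial inhibition is easy to miss.

A block by ammonium chloride would not prove that mild acidity triggers escape. That is one possibility, but the base might also act through swelling, altered trafficking or poorer release from beads.

If escape continues at verified neutral pH, write that acidification is dispensable within your assay's sensitivity. If it continues with a mild drop remaining, write only that strong acidification is unnecessary.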